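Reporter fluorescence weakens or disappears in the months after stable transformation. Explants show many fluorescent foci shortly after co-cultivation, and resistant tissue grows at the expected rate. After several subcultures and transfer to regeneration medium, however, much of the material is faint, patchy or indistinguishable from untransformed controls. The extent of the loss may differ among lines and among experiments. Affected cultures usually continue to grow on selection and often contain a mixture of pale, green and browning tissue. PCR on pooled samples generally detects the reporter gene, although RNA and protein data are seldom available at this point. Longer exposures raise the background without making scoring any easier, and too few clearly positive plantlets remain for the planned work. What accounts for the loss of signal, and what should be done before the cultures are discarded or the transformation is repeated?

Some early loss is normal, because most initial foci are transient expression. Later fading has three main causes, which often occur together.

1. Pigments mask the signal, which is my first suspicion when fading coincides with greening or browning. Longer exposure cannot improve that contrast. Use a band-pass emission filter and examine roots or healthy pale tissue beside matched controls.

2. The reporter is silenced or its promoter is less active after differentiation. Loss in particular lines suggests silencing, so favor single-copy events. Loss at the same stage in all lines suggests the promoter or sometimes the reporter variant. If RNA falls too, try a ubiquitin promoter suited to the species.

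3. The tissue contains escapes, chimeras or truncated insertions. Neither growth on selection nor pooled PCR excludes these, and residual Agrobacterium can give a positive band. Subculture small positive sectors separately and recheck the kill curve.

Before discarding anything, reimage about ten lines, by confocal if possible. Test those still dark individually by reporter PCR, with a vir gene control, and by RT-qPCR. Missing DNA indicates an escape or truncation, DNA with little RNA indicates silencing or promoter weakness, and abundant RNA points to imaging or the protein, which a western blot can help separate.

If the protein is suspect, carry a proven variant through regeneration beside yours, with the same vector and promoter. In cotton, G3GFP can fade as callus forms embryos while sfGFP and Clover stay bright, though other species may differ.

Keep regenerating meanwhile, as roots often reveal overlooked positives. Repeat the transformation only if too few remain, after correcting the cause.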